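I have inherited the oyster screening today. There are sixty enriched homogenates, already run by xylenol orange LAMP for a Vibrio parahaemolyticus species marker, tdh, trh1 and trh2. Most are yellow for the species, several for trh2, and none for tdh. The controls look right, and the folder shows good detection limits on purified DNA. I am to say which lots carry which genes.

I can't call tdh absent yet. Purple only tells me that the pH stayed high, and a single primer set can make product in oyster extract without shifting it enough, however well the others work.

I'll seed clean homogenate in replicate with 1 to 10,000 CFU per portion, covering every gene, and process it normally. Then I'll read colour against a gel of the same tubes and buffered LAMP. Meanwhile, colour negatives from species-positive lots go to buffered LAMP too. Anything I can't retest gets reported as "not detected by colour, unconfirmed".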